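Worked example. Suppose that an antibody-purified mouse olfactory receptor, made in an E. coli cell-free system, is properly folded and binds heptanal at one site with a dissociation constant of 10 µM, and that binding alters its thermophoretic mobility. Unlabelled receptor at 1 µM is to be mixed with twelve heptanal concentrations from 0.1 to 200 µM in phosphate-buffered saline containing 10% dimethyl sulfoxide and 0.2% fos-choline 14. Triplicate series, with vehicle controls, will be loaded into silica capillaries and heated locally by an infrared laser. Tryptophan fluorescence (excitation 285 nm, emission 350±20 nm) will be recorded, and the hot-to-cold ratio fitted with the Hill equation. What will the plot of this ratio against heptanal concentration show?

It helps to follow the heptanal from the stock to the detector. It dissolves readily at these concentrations in 10% DMSO, but some can escape into tube headspace, stick to plastic or oxidise. With fresh dilutions, capped tubes and prompt loading, I would roughly expect losses of tens of percent at most. Pushing the transition out of your range would require losing over 90%.

The remaining heptanal meets about 5 mM fos-choline 14, nearly all in micelles occupying roughly 0.2% of the volume. A rough partition coefficient of a few hundred puts a third to a half of the odorant in those micelles. If your 10 µM constant refers to free aqueous ligand, this could raise the apparent midpoint by up to about twofold, without removing the curve. The receptor itself takes up only 0.5 µM at half occupancy.

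At the detector, could heptanal add its own fluorescence and imitate binding? It has no aromatic or conjugated system, only a weak carbonyl absorption near 285 nm, with an extinction coefficient of roughly 20 per molar per centimetre or less. The receptor's is in the tens of thousands. Even at 200-fold excess, heptanal absorbs only about a tenth as much light, and its fluorescence yield is roughly a hundred times lower. Its contribution should be around a thousandth of the protein signal at the top dose, and far less around the midpoint. Inner filtering across a capillary is also negligible. Heptanal in receptor-free buffer would reveal any fluorescent impurity.

You should see a sigmoid against log concentration, flat below about 1 µM, with a midpoint around 10 to 20 µM and a Hill coefficient near one. It will approach a plateau at 200 µM, where occupancy is about 90 to 95%. The ratio may rise or fall, depending on how binding changes mobility, and the fitted midpoint is an apparent dissociation constant for this detergent buffer.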